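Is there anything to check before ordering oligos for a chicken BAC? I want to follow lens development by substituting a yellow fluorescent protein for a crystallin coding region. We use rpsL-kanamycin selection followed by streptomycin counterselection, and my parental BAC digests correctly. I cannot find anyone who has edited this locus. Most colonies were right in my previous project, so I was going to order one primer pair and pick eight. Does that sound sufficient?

Order two pairs, so that you can insert the cassette in both directions. People tend to align it with the gene without thinking, because it brings its own promoter and comes out afterward. However, its direction can determine whether the intermediate survives intact in E. coli. If your design is unstable, your previous hit rate is irrelevant and you may get nothing.

The known example is human transthyretin, where the cassette should oppose the gene because the aligned form does not give stable clones. Transcription running into adjacent DNA is one unproven explanation. Evidence from one human locus cannot settle a chicken crystallin, and making both is how you find out.

1. Take the 50 sense-strand bases immediately before the start codon as your left arm. Your right arm is the reverse complement of the 50 immediately after the stop codon.

2. Reading the cassette from promoter to kanamycin end, call its first 24 bases "head" and the reverse complement of its last 24 "tail". Order left arm + tail and right arm + head for the opposing insert. Order left arm + head and right arm + tail for the aligned insert. All are written 5′ to 3′.

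3. Recombineer the products separately, alongside controls. Screen colonies in 96-well plates across both junctions, remembering that the internal screening primers change partners when the cassette flips.

4. Digest the positives and run a pulsed-field gel, since good junctions do not exclude rearrangements elsewhere.

5. Electroporate verified DNA into fresh streptomycin-resistant cells, selecting for backbone and cassette, to shed any unedited BAC. Continue with whichever version is still streptomycin-sensitive and digests correctly after regrowth.

6. Restore the recombineering functions and swap in your reporter on streptomycin. It must read in the crystallin's direction regardless of the cassette's.

7. Retransform to eliminate residual intermediate, repeat the digest, and sequence the reporter and both junctions.

If you can afford only one pair, opposing is a reasonable guess. Should it fail while controls work, flip it before repeating.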